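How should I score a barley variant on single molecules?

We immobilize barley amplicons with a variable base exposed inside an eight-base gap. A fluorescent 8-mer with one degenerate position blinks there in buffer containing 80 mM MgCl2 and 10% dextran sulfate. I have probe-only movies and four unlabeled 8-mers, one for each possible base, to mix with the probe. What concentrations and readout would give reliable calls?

Best answer: Score localizations per molecule, which reflect both how often the probe binds and how long it stays. Counting blinks alone assumes that competitors merely fill vacant gaps. At 100–600 nM, a matched competitor can also cut blinks markedly short without any designed toehold. Displacement is plausible but unproven, since blocking unresolved rebinding would look similar.

1. On a known allele, hold the probe at 100–200 nM. Run separate series of matched and single-mismatch competitor from zero to 600 nM. Expect much weaker suppression from the mismatch.

2. Refit the dwell distribution at every concentration. This is the step that matters most. If it takes two exponentials, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the component populations.

3. Graph 1/τ against competitor concentration C and try 1/τ = 1/τ₀ + kC, with τ₀ the probe-only dwell. Fit k yourself, because slow toehold-free rates from long duplexes could badly understate the effect.

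4. Count blinks per unit time separately. Blocking lowers this rate, but so does missing brief events, so repeat with shorter exposures. End with probe alone to see whether sites were lost.

5. Compare localizations across the two series and pick the concentration that separates them best. A threefold excess over probe is a good first try. Avoid reading the signal loss as the fraction of gaps blocked.

6. Image each unknown with all four competitors in turn. The one leaving the fewest localizations is complementary to your base. Drop sparsely sampled molecules and confirm calls on known barley alleles. Accuracy in the high nineties, in percent, is attainable.

Not every lab sees the shortening, and its best support comes from one short gap in crowded, magnesium-rich buffer. Check it under your conditions, and use simple blocking if your dwells do not move.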